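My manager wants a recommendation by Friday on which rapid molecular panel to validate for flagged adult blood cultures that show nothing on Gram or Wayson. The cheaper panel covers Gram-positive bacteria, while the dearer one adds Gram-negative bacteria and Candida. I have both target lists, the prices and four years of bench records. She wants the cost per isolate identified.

The natural first move is to score each target list against our overall isolate frequencies. That would flatter the cheap panel, because its staphylococcal targets are almost always visible and those bottles would never reach it. I need coverage among organisms that slip past both stains. About half of those could be yeasts, mostly Candida albicans, though that figure is not well established across laboratories.

I will therefore recover the unamended smear readings, drop quality controls, and split each organism group into Gram detections (G), Wayson rescues (W) and double misses (M). Calculating W/(W+M) and M/(G+W+M) for each group will show where it gets lost. I will keep C. albicans apart from other yeasts and check species against the target lists.

A panel's potential yield is the sum of M over its targets. Its cost is the price of testing every double-negative bottle, including the majority that grow nothing. Cost divided by yield gives her figure, as a best case until we validate detection in these bottles. If our misses are mainly yeasts, I will recommend Candida coverage.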